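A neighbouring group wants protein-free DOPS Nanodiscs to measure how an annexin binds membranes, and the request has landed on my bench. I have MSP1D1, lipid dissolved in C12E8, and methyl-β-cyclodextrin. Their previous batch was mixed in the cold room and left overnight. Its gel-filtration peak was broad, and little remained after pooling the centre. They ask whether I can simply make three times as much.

Before tripling anything, I want to fix the assembly temperature. Whoever made that batch could reasonably assume that DOPS, being fluid in the cold room, would form discs happily. With cyclodextrin, however, cold gives a poor yield of uneven particles. The likely reason is that the detergent is gone before sluggish lipid exchange has done its work. Scaling up would just scale up the waste.

So I will put 100 µl of scaffold and lipid, without glycerol, in a 30 °C block for 5 minutes. At 0.4% C12E8, I have 18.6 × 0.4 = 7.4 mM detergent, which calls for 0.74 µmol of cyclodextrin. That goes in as one shot with immediate mixing. Ten minutes at 30 °C should bring the yield to its plateau, and then I can chill, spin and run the column cold.

I will put an identical tube through on ice and overlay the 280 nm traces. If the warm peak is taller, narrower and later, I will make the full batch with a 15-minute incubation.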